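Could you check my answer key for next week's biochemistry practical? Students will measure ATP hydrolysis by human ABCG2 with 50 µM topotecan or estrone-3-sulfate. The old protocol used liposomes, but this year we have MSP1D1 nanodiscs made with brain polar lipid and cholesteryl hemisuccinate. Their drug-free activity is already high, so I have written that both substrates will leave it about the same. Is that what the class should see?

Change the key to put estrone-3-sulfate above baseline and topotecan below it. Both stimulate in liposomes, where empty ABCG2 cycles slowly. Your discs speed up the empty cycle without reaching a ceiling, so estrone-3-sulfate still stimulates. The topotecan-loaded cycle, however, is now slower than the empty one, probably because the bulkier drug delays closure. A transported substrate therefore lowers the rate.

The evidence is narrow, so before class, titrate both compounds against vehicle in two independent disc preparations and in liposomes. Have students compare absolute rates as well as directions.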